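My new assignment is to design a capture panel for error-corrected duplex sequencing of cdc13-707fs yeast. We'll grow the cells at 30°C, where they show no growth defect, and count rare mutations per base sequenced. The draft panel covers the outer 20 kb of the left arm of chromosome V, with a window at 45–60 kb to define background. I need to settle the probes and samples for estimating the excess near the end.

Hypermutable single-stranded DNA extends about 70 kb into this arm in this strain, however well the cells grow. Reading mutations with a sequencer doesn't change where they arise. My background window sits where reporter rates are up around fourfold, so subtracting it would remove real signal.

I'll keep that window as a test region and add probes near 30 kb, near 70 kb and just past 90 kb. The last is my first candidate for background, as reporter rates are back to normal there.

The sample list also needs wild type, in independent cultures grown at 30°C for the same number of generations as the mutant. For each window I'll divide mutations by duplex bases read, then compare the genotypes at identical coordinates, with confidence intervals. That also keeps local sequence differences from passing as an effect of distance. Spontaneous mutations are rare, so I must budget enough depth to resolve a twofold change.

I'll order the wider panel and call a window background only when it matches wild type.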